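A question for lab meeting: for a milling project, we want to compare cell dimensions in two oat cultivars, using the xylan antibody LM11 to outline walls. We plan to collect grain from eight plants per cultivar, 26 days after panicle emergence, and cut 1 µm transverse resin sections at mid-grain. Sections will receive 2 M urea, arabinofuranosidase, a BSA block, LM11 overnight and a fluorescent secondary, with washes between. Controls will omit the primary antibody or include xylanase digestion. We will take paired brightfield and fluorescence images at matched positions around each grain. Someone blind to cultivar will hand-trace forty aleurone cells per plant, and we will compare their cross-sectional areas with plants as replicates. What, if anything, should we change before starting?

The measurement is the area enclosed by aleurone walls, so the stain only has to make their position clear. At 26 days after panicle emergence, the aleurone should be a recognisable layer of blocky cells a few tens of micrometres across, with walls around a micrometre or more thick. Optical resolution near half a micrometre is ample, and a 1 µm section adds little blur.

Oat grain is rich in mixed-linkage glucan, which could mask xylan or leave faint outlines. That matters most in the starchy endosperm, however. Aleurone walls contain substantial arabinoxylan, sectioning exposes their interior, and arabinofuranosidase should uncover more of the backbone that LM11 binds. Even a twofold brightness difference between cultivars would barely move a hand-traced wall, particularly with brightfield alongside. Adding lichenase seems unnecessary.

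Ferulate autofluorescence would come from the same walls, and the control without primary antibody will reveal it. Xylanase digestion covers specificity. Urea should hardly distort cells already held in resin, while processing shrinkage should be similar in both cultivars. A cut ten degrees off transverse inflates area by under 2%.

Sampling contributes more variation. If cell profiles vary by 30%, including those cut off centre, forty cells give a plant mean good to about 5%. If plants differ by around 10%, tracing more cells gains little. Eight plants per cultivar should then resolve differences of roughly 15 to 20%, and the replication is at the right level.

Flowering spreads over a week or so within a panicle, so grains will differ somewhat in age. By this stage, though, grain expansion should be slowing, and I expect a few days to add modest scatter to a comparison defined by time after emergence.

I would run the study as planned, simply taking primary grains from the same panicle region and tracing consistently along the middle of each wall. I am fairly confident that it will give a sound comparison of aleurone cross-sectional area at this stage, although small differences could go unresolved.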